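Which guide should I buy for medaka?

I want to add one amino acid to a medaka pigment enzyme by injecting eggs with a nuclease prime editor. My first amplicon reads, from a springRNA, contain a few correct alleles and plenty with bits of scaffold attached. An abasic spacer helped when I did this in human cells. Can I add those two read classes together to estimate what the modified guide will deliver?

No. That sum assumes that every allele spared from scaffold copying becomes correct. In zebrafish embryos the spacer does curb the copying, yet exact insertions show no clear increase, despite the benefit in human cells. Nobody knows why the systems differ. I would budget for your current number of correct alleles.

Spend the money on a pegRNA instead. Between the scaffold and the insert template, add roughly 13 nt complementary to the PAM strand immediately downstream of the cut, and keep the primer-binding site at 10–13 nt. The new DNA can then anneal across the break, which probably fixes the second junction in place. In zebrafish, this arm is worth a severalfold gain.

I am extrapolating from a few loci in another fish, so test it. Sequence about ten individual medaka embryos per guide and compare exact reads as a fraction of all reads, unedited ones included. If you count only edited reads, losing scaffold products can make a guide look better even though it delivers no extra correct alleles.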